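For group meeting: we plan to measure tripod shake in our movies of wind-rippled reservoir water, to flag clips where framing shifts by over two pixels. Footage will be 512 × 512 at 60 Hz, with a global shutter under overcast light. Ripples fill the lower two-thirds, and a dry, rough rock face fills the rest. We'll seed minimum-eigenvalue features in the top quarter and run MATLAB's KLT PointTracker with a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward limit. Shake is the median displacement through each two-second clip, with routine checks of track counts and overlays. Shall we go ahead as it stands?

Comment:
Our main question is whether water motion can get into a number meant to describe the tripod. The rock extends down to about row 170 and our seeds stop at row 128, leaving roughly forty pixels of clearance. At full resolution the window reaches only fifteen pixels from its centre, so it sees nothing but rock. At the coarsest pyramid level it reaches about sixty, and the lowest features will take in a strip of ripples. However, that level only supplies a starting guess, which the finer levels correct using rock alone. Any stray track would then have to pass the forward-backward test, and would still be outvoted in the median.

The water could also reach the rock as reflected light. In sunshine, ripples throw moving bright patterns that a tracker might follow, but an overcast sky is too diffuse to make them. The face is dry, so we have no wet glints, and its roughness should give us plenty of fixed corners. With a global shutter, those corners are exposed at the same instant as the water, so vibration cannot skew one part of the frame against another.

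Next, small errors get passed from frame to frame. Over 120 frames, independent errors of a few hundredths of a pixel would add up to a few tenths, and an unchanging surface gives little reason for steady drift. That could tip a borderline clip, but it is small beside our two-pixel threshold. A jolt violent enough to break tracking would show in the track counts we already inspect.

Could the median hide real movement? Pure roll about the middle of the rock band would largely cancel, but a tripod pivots at its head or legs, and its pan and tilt move our features together. The cancelling case is too contrived to design around.

We can be confident that this will catch framing shifts of the size we care about, so let's go ahead as it stands.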